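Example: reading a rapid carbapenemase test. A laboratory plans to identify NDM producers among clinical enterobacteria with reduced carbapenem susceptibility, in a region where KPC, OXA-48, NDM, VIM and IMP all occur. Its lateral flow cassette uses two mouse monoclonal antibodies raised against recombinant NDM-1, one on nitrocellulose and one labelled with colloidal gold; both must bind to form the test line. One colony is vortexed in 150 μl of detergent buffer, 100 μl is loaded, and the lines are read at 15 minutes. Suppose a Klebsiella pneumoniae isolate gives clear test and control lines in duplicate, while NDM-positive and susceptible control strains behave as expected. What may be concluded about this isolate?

The control line shows that the sample and gold conjugate flowed along the strip. The test line shows that something in the extract was bound by both anti-NDM antibodies, holding the gold on the membrane. The control strains show that the cassettes and extraction are working, and the duplicate makes a handling error unlikely.

Could another β-lactamase in this crude extract have formed the line? KPC and OXA-48 are serine enzymes, structurally unrelated to NDM. VIM and IMP are more plausible candidates because they share its metallo-β-lactamase fold, but they have only roughly a third or less of their amino acids in common with it. Much of that conservation lies in the core and zinc-binding site, whereas antibodies recognise particular patches of surface. To give a clear line, one of these enzymes would have to reproduce two separate NDM epitopes well enough to bind both monoclonals at once. That is very unlikely, so their presence in the region does not change the reading.

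NDM variants, by contrast, usually differ from NDM-1 at only a few residues, so the test identifies the family without specifying the variant. The result also fits the isolate's reduced carbapenem susceptibility.

The isolate should be reported as an NDM-producing Klebsiella pneumoniae, with infection control notified and treatment guided by susceptibility testing.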